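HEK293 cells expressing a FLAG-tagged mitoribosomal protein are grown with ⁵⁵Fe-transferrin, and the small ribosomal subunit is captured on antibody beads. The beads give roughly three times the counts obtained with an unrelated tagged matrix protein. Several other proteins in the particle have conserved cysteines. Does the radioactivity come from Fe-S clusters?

Most people would first silence ISCU2, expecting fewer counts. But counts equal cluster iron plus background, and ISCU2-depleted cells overload their mitochondria with iron, which probably aggregates and co-purifies. If two parts cluster plus one part background become zero plus three, complete loss is invisible. More background makes counts rise.

Background must therefore stay fixed, so silence the subunits ligating every cluster instead. Confirm similar lysate ⁵⁵Fe per milligram, then look for bead counts per input protein falling toward background. Evidence is thin and laboratories differ, so check lysate iron and control beads under ISCU2 knockdown yourself.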